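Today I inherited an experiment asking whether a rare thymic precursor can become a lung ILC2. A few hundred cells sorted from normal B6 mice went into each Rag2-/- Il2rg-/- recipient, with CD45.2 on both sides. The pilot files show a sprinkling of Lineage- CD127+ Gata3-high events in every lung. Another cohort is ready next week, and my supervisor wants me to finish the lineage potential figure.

First I need to know what a lung looks like when we transfer nothing. Some labs, though not all, find ILC-like cells of this description in the strain itself. With matching CD45 alleles, the whole sprinkling might belong to the recipients. Next week I'll process matched untransplanted animals from our room in parallel and include ST2 and CD25, since the endogenous cells express neither. I'll draw a double-positive gate that leaves those controls essentially clear, check it on wild-type marrow recipients, and claim ILC2 potential only if the precursor's output stands well above background.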